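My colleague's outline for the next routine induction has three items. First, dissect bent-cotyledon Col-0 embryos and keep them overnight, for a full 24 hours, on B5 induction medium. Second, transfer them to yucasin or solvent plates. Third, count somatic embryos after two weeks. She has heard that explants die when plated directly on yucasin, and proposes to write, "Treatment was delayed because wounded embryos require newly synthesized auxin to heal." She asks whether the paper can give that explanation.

The schedule is sensible, but the sentence claims too much. You can say plainly that these embryos all die when plated on yucasin straight after dissection, and that a day without it lets them survive well enough to assay. The immediate exposure is probably responsible, although an excessive dose or a toxic stock could also be. Survival after a delay does not demonstrate anything about wound healing.

To describe your own cultures, add a group from the same batch that receives the same yucasin dose from dissection. Keep the control on matched solvent throughout, and replate all three groups on day 1. Count living explants at one week and again with the embryos, since a zero from dead tissue is inconclusive. If both yucasin groups die, try a lower dose or fresh stock. If the controls die too, examine handling, medium and solvent. If everything lives, the delay is unnecessary at that dose.

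If only the directly plated group dies, write, "Explants were precultured for one day, as those plated directly on yucasin died, probably owing to exposure immediately after dissection."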